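Host RNA in a nuclease-treated capsid band is not necessarily cargo

When reovirus is purified from mouse L929 cells by organic extraction, CsCl banding and benzonase digestion, the light band of genome-poor shells yields plentiful host RNA reads. The same gradient position from uninfected cells, which contains no capsids, also yields host reads. In at least one strain, 18S rRNA reads are abundant in the light band but not significantly enriched over this mock fraction, whereas a few dozen other host transcripts are enriched. Treating nuclease survival as proof of packaging could send you chasing trapped ribosomes without evidence.

The likely explanation is that rRNA co-purifies independently of capsids. However, sequencing compares proportions, so shells that capture plenty of rRNA nonselectively could resemble a mock holding only a trace.

By default, call candidates against a matched mock. One workable recipe is to process infected and uninfected cells identically, using 2 × 10^8 of each, and collect 250 µL from the mock gradient at each band's position. In edgeR, keep genes with counts per million (CPM) above 1 in at least two samples. Then require adjusted p < 0.01, at least eightfold enrichment over mock, and mean log2 CPM above 0.5 across that particle type's samples. Confirm enrichment by RT-qPCR on equal volumes of band and mock. This recipe can miss nonselective packaging and pass background that arises only during infection. Sequence total RNA from infected and uninfected cells at harvest to see whether candidates are simply induced.

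If rRNA matters to your conclusion, digest equal volumes of dialysed band and mock, from equal cell numbers, with 1 U/µL benzonase for 1 h at 37 °C. Stop with EDTA, add a recovery spike at extraction, and run 18S RT-qPCR with an extraction blank and no-RT controls. If the mock holds far more 18S than the blank and is within two cycles of the band, background can explain much of the rRNA. Otherwise, the mock does not account for it, and enclosure needs a direct test.

Host reads make up roughly a quarter or more of light-band libraries in more than one reovirus strain. They are negligible in genome-filled virion libraries, although that position's mock also yields host reads. With other cells, capsids or purification methods, allow for this background and run your own mock.

Pursue RNAs enriched over the matched mock as candidates, and do not call rRNA cargo without direct evidence that it is inside the shells.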